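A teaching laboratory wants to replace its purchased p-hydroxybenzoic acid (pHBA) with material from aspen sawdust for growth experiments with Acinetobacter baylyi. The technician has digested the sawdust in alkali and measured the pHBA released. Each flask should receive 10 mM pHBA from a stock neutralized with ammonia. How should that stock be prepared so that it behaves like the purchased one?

Start from charge balance. At neutrality, pHBA carries one negative charge and needs one ammonium ion, as does every other carboxylate present. Thus 10 mM pure substrate brings 10 mM ammonium. An oil evaporated from a pH 2 extract can bring around 40 mM, plus potentially inhibitory acids.

Matching the purchased stock therefore requires excluding those acids. Use ethyl acetate at pH 5.5, return the pHBA to plain water through repeated washes, then concentrate and neutralize. Accept an ammonium-to-pHBA ratio near one. This application is untested, so verify recovery and compare growth against purchased substrate.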